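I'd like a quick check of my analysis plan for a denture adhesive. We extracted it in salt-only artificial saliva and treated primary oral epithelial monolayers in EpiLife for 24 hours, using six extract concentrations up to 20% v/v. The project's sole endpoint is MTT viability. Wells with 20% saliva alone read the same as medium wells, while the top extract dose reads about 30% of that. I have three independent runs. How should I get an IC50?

Most people would normalise to the control and fit a dose-response curve, and that is correct here.

Artificial saliva causes trouble when these cells are used for cytokine measurements. Salts alone can raise IL-8 many times over while viability looks normal, so such work needs a blank titration for each marker. You are measuring only MTT, and your highest saliva level already matches medium on that readout. Your existing plates are enough.

Subtract the cell-free background from every absorbance. Within each run, calculate viability as 100 × treated signal ÷ mean medium-control signal. Fit a four-parameter logistic curve against log extract concentration, and read off the concentration giving 50% of control. Your data cross that level, so you will not need to extrapolate. If the lower plateau is poorly defined, state any constraint you put on it.

Fit the three runs separately and report the geometric mean IC50 with its range. Express it as percent extract, and include the extraction conditions and the saliva-only result.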